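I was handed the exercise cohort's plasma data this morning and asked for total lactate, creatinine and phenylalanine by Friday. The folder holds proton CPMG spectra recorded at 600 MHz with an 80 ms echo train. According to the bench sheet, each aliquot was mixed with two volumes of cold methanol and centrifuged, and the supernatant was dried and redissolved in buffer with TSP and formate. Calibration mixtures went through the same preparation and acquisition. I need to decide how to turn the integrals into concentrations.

Can I take these areas at face value? In intact plasma I could not. Metabolites hopping on and off albumin lose signal during the echo train, and their surviving peaks widen. There I would estimate the loss from each line's extra width, after allowing for its protein-free width and using formate to account for shimming.

That mechanism needs protein in the tube, though, and these are methanol supernatants. Precipitation releases reversibly bound metabolites, and the protein went out with the pellet. There is no binding loss during acquisition to restore. A broad line here would send me to check the shim or the fit, and converting its width into a multiplier would only add error. TSP is also usable, since it has no albumin to bind.

So I will quantify in the ordinary way. I will fit the peaks, divide their areas by the TSP area, and read concentrations from the calibration mixtures, which share the samples' ordinary relaxation losses. Then I will convert to the original plasma volume, inspect the residuals and send the table.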